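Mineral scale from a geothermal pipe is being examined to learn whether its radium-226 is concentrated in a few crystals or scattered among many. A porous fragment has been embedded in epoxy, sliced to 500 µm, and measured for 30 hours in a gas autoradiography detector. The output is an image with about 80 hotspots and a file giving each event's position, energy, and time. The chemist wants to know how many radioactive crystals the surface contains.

The slice is porous and well over 100 µm thick, so its surface may hold air pockets. Under high voltage, these generate counts, probably through charging and discharge. An image sums events from every cause, and energy spectra cannot reliably separate them. A test must therefore come from how the events arise.

Radium-226 has a half-life of 1,600 years, so a crystal's activity is effectively constant. If it yields N counts across k equal intervals, each interval should contain m = N/k, with a Poisson variance of about m. Each observed count n then contributes roughly one to χ² = Σ(n − m)²/m. Estimating m leaves k − 1 degrees of freedom.

Electrical artifacts need not be constant. Pockets typically climb for hours and then plateau, while dust and electronic discharges fade. Both inflate χ².

Accordingly, plot every hotspot in 25 intervals, merging them until m exceeds five. With 25 intervals, χ² above 36.4 rejects steadiness at the 5% level, and the shape suggests why. Count steady spots as candidate crystals, listing probable artifacts and sparse, inconclusive spots separately.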